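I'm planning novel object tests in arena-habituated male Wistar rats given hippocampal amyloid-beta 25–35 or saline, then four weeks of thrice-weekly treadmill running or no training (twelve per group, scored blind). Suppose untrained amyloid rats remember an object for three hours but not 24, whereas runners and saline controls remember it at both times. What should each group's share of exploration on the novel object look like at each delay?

The novel object share is the time spent exploring the new object divided by the time spent exploring both. A rat that remembers the familiar object usually favours the new one, while a rat that has forgotten divides its time about equally.

If this experiment gave a wrong answer despite sound saline controls and blind scoring, the likeliest hidden step would be the conversion of memory into willingness to approach novelty. Amyloid or forced running could alter anxiety, so that a wary rat remembered well but showed no preference. To mimic the proposed pattern, however, that wariness would have to abolish preference at 24 hours while sparing it at three hours in the same treatment group. General anxiety should affect both delays. Arena habituation reduces it further, and using a share largely cancels changes in overall activity. Intact preference at three hours would therefore make this explanation unlikely.

A second possibility is that amyloid rats sample the objects less during familiarisation, forming a weaker memory that fades sooner. This would need an appreciable difference in sampling time, which the recordings would reveal and nothing here suggests. It would affect the explanation for forgetting rather than the shares expected once forgetting is assumed.

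At three hours, all four groups should therefore favour the novel object, with rough shares of 60–70%. At 24 hours, untrained amyloid rats should fall to about 50%, while amyloid runners and both saline groups should remain above chance, at roughly 60–70% and perhaps a little below their three-hour values. Forgetting predicts equal exploration, rather than a preference for the familiar object. With counterbalanced objects and positions, and a fresh object set for each delay, this pattern can reasonably be read as a deficit in longer-term retention that running relieves.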